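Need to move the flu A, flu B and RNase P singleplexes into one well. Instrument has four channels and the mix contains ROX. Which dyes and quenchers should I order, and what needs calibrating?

I'd order flu A with FAM and BHQ-1, flu B with HEX and BHQ-1, and RNase P with Cy5 and BHQ-2 or BHQ-3. That leaves the ROX channel for your passive reference, so avoid Texas Red and similar dyes. Use dark quenchers throughout, since TAMRA adds its own fluorescence. Double-quenched probes are worthwhile above about 25 bases, and any existing MGB probes should stay MGB to preserve their melting temperature.

Check the filter list before ordering, because some four-channel instruments have a TAMRA/NED channel instead of Cy5. On those, put RNase P on NED or TAMRA with a compatible dark quencher and expect more crosstalk with HEX. Alternatively, a ROX-free mix frees that channel, provided the instrument can run without a reference.

The instrument needs a current spectral calibration for each reporter and ROX. Applied Biosystems machines generally use dye plates, along with current background and uniformity calibrations. They usually cover VIC rather than HEX, so either order VIC or run a custom HEX calibration. Bio-Rad CFX machines come calibrated for common dyes and don't need ROX normalization, while LightCyclers need a color compensation run. Whichever you have, run each target alone with all channels recording and look for false signal in its neighbors.

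Start with your existing cycling conditions, flu primers at 400 to 800 nM and probes at 200 nM, ideally in a multiplex-rated mix. Limit the RNase P primers to about 100 to 200 nM so abundant human material doesn't outcompete a weak flu signal, and screen all the oligos together for cross-dimers.

Then compare singleplex and triplex on the same dilution series, aiming for 90 to 110% efficiency, Cts within about one cycle and a similar detection limit. Include weak flu A with strong flu B and human background, and the reverse. If a weak target drops out, reduce the competing primers first, then fall back on two duplexes with RNase P.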